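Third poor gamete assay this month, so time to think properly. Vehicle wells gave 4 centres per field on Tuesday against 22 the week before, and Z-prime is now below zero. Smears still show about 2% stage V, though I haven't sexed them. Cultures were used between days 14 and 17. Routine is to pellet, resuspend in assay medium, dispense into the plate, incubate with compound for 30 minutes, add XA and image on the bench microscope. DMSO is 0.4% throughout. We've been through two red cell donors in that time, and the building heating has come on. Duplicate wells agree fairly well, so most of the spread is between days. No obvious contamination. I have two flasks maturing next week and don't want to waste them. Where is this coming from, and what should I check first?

My best bet is premature activation from cooling or rising pH between pelleting and adding XA. That would hit a whole plate together, so duplicates would still agree. Culture maturity is a close second, since 2% stage V doesn't tell you how many males are ready.

First, activate a sample straight from the flask alongside one taken through the full vehicle routine, at matched cell density. Fix a little of each just before XA to check for rounding.

- If the flask is good but processed cells are already round, it's handling. Keep medium, centrifuge and plate at 37°C, dispense on a warm block and use HEPES-buffered medium at pH 7.4.
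- If both are poor, suspect the culture. Days 14 to 17 can span the rise and fall of male competence. Sex about 200 gametocytes on your old good and bad smears, and line up the runs by age and donor. Use one donor for future cultures where possible, and keep daily feeds warm.
- If both are poor but fresh XA and controlled cooling rescue them, it's activation. The heating makes this plausible, so measure the stage temperature. Hold plates at about 20 to 22°C and read at a fixed time near 15 minutes, checking the peak once with counts from 10 to 25 minutes.
- If only processed cells are poor and they aren't rounding early, check for cell loss, then compare assay medium with complete medium, with and without DMSO. A constant 0.4% is unlikely to explain the swings alone. If your assay medium is serum-free, that can make P. falciparum exflagellation erratic between days even with ample glucose, apparently because a serum component is needed. Try adding human serum to the assay and XA media. As little as 0.1% can be enough for brief handling, but may not carry over to your incubation or to media with Albumax, so check it against 10% over three cultures.

Test both flasks daily from day 13 or 14, which takes very little culture, and do the comparison as soon as one exflagellates well. Count centres per red cell number so that density can't mislead you.

Commit compounds only when a small plate of vehicle and full-inhibition controls gives around 20 centres per vehicle field and a Z-prime near 0.5, then run that same day. Keep the second flask in reserve. If neither performs directly with fresh XA, thaw a low-passage stock.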